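When a blocker disturbs two processes that feed one measurement, we tend to attribute the whole result to the one on the label. Consider a neuron's dendrite. Blocking N-type calcium channels also quietens the potassium channels coupled to them. The voltage spike lasts longer, other channels admit more calcium, and the total rises.

Or consider macrophages swallowing protein-coated nanoparticles. Fucoidan is meant to block the receptor responsible, but at saturating doses without serum it can stimulate uptake of bare particles. The reason is unknown, and the effect can mask the receptor's contribution. In both cases, subtraction returns a mixture.

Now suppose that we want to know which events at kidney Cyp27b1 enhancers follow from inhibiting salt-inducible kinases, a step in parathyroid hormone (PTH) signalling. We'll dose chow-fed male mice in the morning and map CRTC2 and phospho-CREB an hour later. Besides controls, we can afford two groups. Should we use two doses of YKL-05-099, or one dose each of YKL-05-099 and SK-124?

Notice that the system around our target is intact and able to react. A reaction can grow with dose just as the intended effect does, so a tidy dose response won't separate them. PTH is our voltage spike, the upstream drive. Unlike fucoidan's side effect, an increase would reinforce the expected response, and we'd give the kidney's kinases too large a role.

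Take the two compounds. YKL-05-099 can raise serum PTH and bring phospho-CREB to the level seen after a hormone injection. SK-124, with an unrelated structure, can recruit CRTC2 without doing either. PTH probably accounts for the difference, but that is unproven, and a PTH rise isn't always seen with inhibitors of these kinases. So measure PTH and the suppressing hormone FGF23 yourselves, from thirty minutes through twenty-four hours, covering the harvest time. Confirm that both drugs recruit CRTC2. Then regard what they share as probably on-target, and test anything peculiar to the hormone-raising drug by blocking the PTH receptor.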